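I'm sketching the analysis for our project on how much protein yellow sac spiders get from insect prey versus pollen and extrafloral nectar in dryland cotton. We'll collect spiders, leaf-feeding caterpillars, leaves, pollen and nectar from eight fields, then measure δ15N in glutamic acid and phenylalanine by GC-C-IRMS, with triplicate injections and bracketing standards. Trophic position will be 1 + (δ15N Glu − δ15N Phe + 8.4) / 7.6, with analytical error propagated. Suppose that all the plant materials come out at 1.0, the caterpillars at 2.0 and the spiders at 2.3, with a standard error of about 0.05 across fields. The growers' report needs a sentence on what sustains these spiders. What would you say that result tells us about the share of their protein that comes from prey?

A spider living on plant foods should sit at 2 and one living on herbivores at 3, so 2.3 invites the reading that 30 percent of its protein comes from prey. That would be surprising for an active hunter, especially as nectar offers little protein.

Some explanations can be set aside. Plants at 1.0 support your 8.4 offset and show that pollen and nectar share the leaf baseline. Caterpillars at 2.0 support a 7.6 per mil step from leaf to caterpillar. Your standard error is far too small for noise to turn 3 into 2.3.

None of that checks the step into the spider. The 7.6 comes largely from aquatic animals that excrete ammonia, and it reflects how much of glutamate's nitrogen is stripped off and lost rather than retained. Spiders digest externally, excrete mainly guanine and eat protein much like their own, any of which could alter the enrichment. Your spiders sit about 2.3 per mil above the caterpillars in the glutamic acid to phenylalanine spacing. That fits a mostly plant diet with the usual step, but it also fits a diet entirely of caterpillars with a step of 2.3. This would be a large departure, yet nothing you are measuring excludes it, and even a step of 5 would raise the prey estimate to about 65 percent.

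Caterpillars may also represent the prey poorly. Cotton aphids obtain amino acids from sap and symbionts, and could have a lower spacing that their predators would inherit.

I am therefore confident that this result alone would not establish the prey share, though I can't say the 30 percent is wrong. Before quoting a share, rear these spiders on isotopically characterized prey through enough growth to replace their nitrogen, and measure their own step. Include sap feeders in the field collections too.

For now I would tell growers, "Yellow sac spiders hunt insects and may also take nectar and pollen, but our measurements do not yet establish how much of their protein each food supplies."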